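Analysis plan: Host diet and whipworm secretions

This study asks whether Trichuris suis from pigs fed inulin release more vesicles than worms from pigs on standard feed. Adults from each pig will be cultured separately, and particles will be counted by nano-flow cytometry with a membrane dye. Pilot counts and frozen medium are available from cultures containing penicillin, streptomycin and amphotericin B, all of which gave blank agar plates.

Harvests will enter the analysis only after passing both mycoplasma PCR and plating, performed for each culture on each day. Mycoplasma can withstand the pilot's drugs, escape agar detection and take up membrane dye, so unequal carriage could resemble a diet effect. Pilot counts will be labelled "status unknown" until their frozen medium is tested.

To prevent exclusions, worms will receive four 15-minute and three one-hour washes in fresh 0.9% saline at 37 °C, containing ciprofloxacin (10 µg/mL), penicillin (200 U/mL), streptomycin (200 µg/mL) and amphotericin B (1.25 µg/mL). Every daily replacement of serum-free RPMI will contain all four at half strength. Collection will end before worms deteriorate.

Because these doses have only narrow support from Ascaris, preliminary cultures with and without ciprofloxacin will be assessed for mycoplasma, motility and vesicle activity.

We will compare particles per worm per day between diets, subtracting processed medium blanks and treating the pig as the experimental unit. Exclusions will be reported by diet. Positive harvests will not be numerically corrected, because the bacterial contribution is unknown.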